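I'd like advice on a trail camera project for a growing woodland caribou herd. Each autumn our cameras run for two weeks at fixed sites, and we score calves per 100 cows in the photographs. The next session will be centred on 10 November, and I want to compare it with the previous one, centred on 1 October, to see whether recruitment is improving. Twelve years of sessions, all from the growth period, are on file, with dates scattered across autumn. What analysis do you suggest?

Start by moving the session to 1 October, or adding one then. Cameras sample only the animals that pass them, so November's ratio is not guaranteed to be the more cautious figure. In herd surveys of Newfoundland caribou during growth, each month's delay goes with about 10 extra calves per 100 cows on average, an association that largely disappears in the later decline. Perhaps cows with calves join visible groups later, or perhaps late surveys coincided with different methods.

Whether your cameras show anything similar is a question for your files. Regress the twelve ratios on session midpoint, as day of year, with a linear year trend. With one herd, you need no herd term. Multiply the lower and upper 95% limits of the date slope by your 40-day gap. Keep both even if the slope is nonsignificant, since twelve sessions may leave room for a large effect.

If you can run only in November, report better recruitment only when the increase beats the larger product with sampling error allowed for.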